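A score that responds to an incidental trait favours whichever samples have most of it.

Infrared water indices can rate a wheat leaf's underside wetter than its top, although the leaf has only one water content. Differences in structure or composition probably alter the wavelengths being compared.

In super-resolution microscopy, a scarce protein appears as noisy dots. The noise probably weakens its correlation with a membrane marker, so cells making more protein can seem to position it differently.

**Exercise**

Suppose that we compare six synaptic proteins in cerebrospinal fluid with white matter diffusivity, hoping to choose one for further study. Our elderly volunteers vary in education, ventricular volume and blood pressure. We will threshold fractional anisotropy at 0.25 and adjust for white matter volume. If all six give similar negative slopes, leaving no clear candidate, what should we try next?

**Solution**

Look for a trait, like leaf structure or protein abundance, that varies between samples and could shift readings by itself. Larger ventricles may dilute all six proteins while fluid contamination raises measured diffusivity. All six could then look related to tissue damage, and neither planned safeguard excludes this.

Regress ventricular volume on intracranial volume, and add the standardized residual to each protein's model separately, since their sensitivities may differ. Compare coefficients and confidence intervals before and after, in the same volunteers. Pursue any protein whose slope holds, and describe those that shrink substantially as inseparable from ventricular enlargement.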